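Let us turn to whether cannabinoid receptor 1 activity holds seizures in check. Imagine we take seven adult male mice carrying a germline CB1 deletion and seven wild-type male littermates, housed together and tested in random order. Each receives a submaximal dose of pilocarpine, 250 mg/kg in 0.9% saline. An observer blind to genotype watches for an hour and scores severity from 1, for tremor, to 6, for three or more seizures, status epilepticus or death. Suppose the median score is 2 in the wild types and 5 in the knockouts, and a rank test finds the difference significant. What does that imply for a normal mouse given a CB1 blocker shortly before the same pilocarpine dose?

The knockout lacks CB1 throughout life, whereas a blocker removes its activity only around the test. Since CB1 participates in axon guidance and circuit maturation, the severe seizures could in principle reflect altered development. For the blocker to have no effect, however, such changes would have to explain nearly the whole shift from 2 to 5.

That is unlikely, because a direct, acute mechanism predicts the same result. Intense neuronal firing and activation of M1 and M3 muscarinic receptors both trigger endocannabinoid production. The endocannabinoids then act on presynaptic CB1 to reduce glutamate release. Pilocarpine therefore recruits this feedback during the test itself, and an antagonist would interrupt it. Developmental changes could alter the size of the knockout effect, but there is no particular reason for them to account for all of it.

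CB1 also suppresses GABA release, so blocking it might strengthen inhibition. However, the knockout removes the receptor from both types of terminal and shows a strong net worsening, consistent with the dominant protective role of CB1 on excitatory terminals. The submaximal pilocarpine dose leaves ample room to see that worsening.

A normal mouse given an adequate dose of a brain-penetrant CB1 blocker, such as rimonabant, should therefore have more severe seizures than a vehicle-treated mouse, with scores shifting toward the knockout range. The median need not reach exactly 5, and a blocker-versus-vehicle comparison would be needed to establish the size of the effect.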